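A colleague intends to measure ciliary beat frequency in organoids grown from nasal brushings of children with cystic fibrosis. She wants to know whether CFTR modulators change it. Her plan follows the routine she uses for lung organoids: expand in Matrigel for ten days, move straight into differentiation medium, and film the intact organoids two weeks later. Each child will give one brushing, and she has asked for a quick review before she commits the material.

The cells are nasal, but the schedule was made for lung. Nasal organoids from healthy donors mostly expand as solid spheres, and those that stay solid show almost no motile cilia. Patient lines may do likewise, leaving her little to film.

I would have her look for solid growth and divide one passage of each line after the ten days. A few wells follow her routine. A few others get four days in Advanced DMEM/F-12 supplemented only with 1% each of HEPES, GlutaMAX and penicillin/streptomycin, to enlarge the lumens, followed by 6–10 days in PneumaCult-ALI with 10 µM DAPT. Both media are changed every other day.

That sequence yields dense cilia in healthy lines, though experience varies among labs and her own routine might do equally well. She should score every organoid for a lumen and for beating, 10 and 14 days after expansion ends.

I recommend running this pilot before the modulator experiment, and adopting the extra stage only where it clearly raises the beating fraction.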